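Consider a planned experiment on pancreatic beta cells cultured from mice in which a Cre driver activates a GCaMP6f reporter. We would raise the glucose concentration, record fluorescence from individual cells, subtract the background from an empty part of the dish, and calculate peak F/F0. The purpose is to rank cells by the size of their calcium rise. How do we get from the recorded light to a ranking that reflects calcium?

Check a dim cell's indicator level before ranking it low. The reason follows from what the camera collects.

After background subtraction, F = A + E × g, where A is cellular autofluorescence, E is the amount of indicator and g is its calcium-dependent brightness. With S0 = E × g_rest,

F/F0 − 1 = (g_peak/g_rest − 1) × S0/(A + S0).

Expression cancels only when S0 greatly exceeds A. Otherwise the response shrinks while keeping its shape.

In cultured TH-Cre mouse chromaffin cells given DMPP, barely fluorescent cells have seven- to eightfold smaller ratios with similar kinetics, and Sox10-Cre provides complete labeling and large responses. The compression derived above is one possible cause. Whether beta cells show the pattern is unsettled, so begin by comparing brightness groups at identical settings.

After glucose, saturate with ionomycin and high calcium, and estimate A from reporter-negative cells under matching conditions. Then Fmax − A measures E, while (Fpeak − A)/(Fmax − A) = g_peak/g_max is independent of E. A much lower maximum with a similar fraction suggests weak expression. If small ratios track dimness, compare the cells by this corrected fraction instead.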